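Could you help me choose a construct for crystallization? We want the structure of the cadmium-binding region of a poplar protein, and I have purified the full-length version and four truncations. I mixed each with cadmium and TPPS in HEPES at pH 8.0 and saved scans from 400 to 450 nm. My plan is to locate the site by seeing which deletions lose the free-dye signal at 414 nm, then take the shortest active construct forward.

Repeat the scans with 0.1% SDS before you draw any domain boundaries. Proteins can bind TPPS after it gives up cadmium, dragging its 414 nm absorbance toward the 432 nm band of the complex. Each truncation may hold the dye to a different degree, so your present map could reflect dye binding as much as metal binding. A construct with an intact site might show no peak, and using more of it is likely to deepen the problem. SDS suppresses that interaction.

1. Form the complex from 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0. Add the detergent when the 432 nm band is established.
2. For every construct, compare cadmium-free dye with and without protein, both with and without SDS. Begin at 0.1% and use the lowest level at which all five leave the maximum at 414 nm at your top loading. The conditions have been tried on very little material, so this check matters.
3. Rescan each construct in the reagent at roughly 0.05 mg/mL over your existing range. Call it active if 414 nm goes up and 432 nm goes down relative to a blank lacking protein.
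4. Include lysozyme at 0.1 mg/mL as a nonbinder. Add EDTA to a duplicate of each construct's mixture as well. If the 414 nm peak fails to appear there, you cannot interpret that construct's negative result.
5. Draw a provisional map from the yes-or-no calls. Do not rank affinities by peak height.
6. Test the shortest active construct and the inactive one that defines the boundary by isothermal titration calorimetry, leaving out dye and SDS. A truncation may unfold in detergent, bind weakly or slowly, or take up only the surplus cadmium, and any of these could mimic loss of the site.

Set up crystallization trays once calorimetry supports your choice.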